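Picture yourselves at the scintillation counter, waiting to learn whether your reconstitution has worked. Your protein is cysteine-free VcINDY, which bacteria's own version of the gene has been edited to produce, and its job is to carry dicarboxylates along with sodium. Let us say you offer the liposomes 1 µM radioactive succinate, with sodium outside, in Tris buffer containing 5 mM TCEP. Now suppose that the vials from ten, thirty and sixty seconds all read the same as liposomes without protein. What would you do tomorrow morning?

Many of you would start a new purification, and you would get the same flat line. TCEP is there as a reducing agent, but at 5 mM it completely blocks succinate uptake by this cysteine-free transporter in liposomes. Perfectly good protein looks dead.

It cannot be reducing cysteines, because there aren't any. TCEP does have three carboxylate groups, and we suspect, without proof, that it sits at or near the place where succinate binds. Its hydrochloride can also acidify a weak buffer, so always take the pH after everything has been added.

You have three remedies, and each keeps uptake at full strength. You can use no TCEP, you can go down to 0.5 mM, or you can change to β-mercaptoethanol at 0.5 to 5 mM. Those doses of reductant can actually push uptake up, so every tube must get the same amount.

Tomorrow morning, then, keep your protein. Make liposomes and assay buffer without TCEP, and repeat the time course beside your protein-free control.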